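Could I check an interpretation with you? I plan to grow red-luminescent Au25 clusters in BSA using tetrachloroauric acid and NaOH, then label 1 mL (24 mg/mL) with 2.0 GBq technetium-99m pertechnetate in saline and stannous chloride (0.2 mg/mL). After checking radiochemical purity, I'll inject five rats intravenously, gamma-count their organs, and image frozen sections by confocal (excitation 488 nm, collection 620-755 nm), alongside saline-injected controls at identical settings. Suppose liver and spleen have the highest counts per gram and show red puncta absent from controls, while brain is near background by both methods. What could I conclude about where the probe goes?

Let's start with what each method follows. The counts track technetium, while the red emission tracks gold clusters, so we have two readouts with different weaknesses.

Could labelling spoil the emission? We have roughly a nanomole or less of technetium against about 360 nanomoles of albumin, far too little to alter most clusters. Tin is more plentiful and might dim or shift the emission, but it would have to quench it almost entirely or move a broad band out of a 135 nm window. Puncta that are absent from controls argue against that, and against autofluorescence too.

Could technetium-tin colloid be supplying the liver and spleen counts? It could inflate them, so we should be careful about converting counts into exact cluster doses. But that colloid does not glow red, so we still need clusters in those organs to explain the images.

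We can conclude that, among the organs sampled at that time, the probe accumulates most strongly in liver and spleen, with little or none detectable in brain. That fits capture by resident macrophages and exclusion by an intact blood-brain barrier, although identifying the cells would take a co-stain.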